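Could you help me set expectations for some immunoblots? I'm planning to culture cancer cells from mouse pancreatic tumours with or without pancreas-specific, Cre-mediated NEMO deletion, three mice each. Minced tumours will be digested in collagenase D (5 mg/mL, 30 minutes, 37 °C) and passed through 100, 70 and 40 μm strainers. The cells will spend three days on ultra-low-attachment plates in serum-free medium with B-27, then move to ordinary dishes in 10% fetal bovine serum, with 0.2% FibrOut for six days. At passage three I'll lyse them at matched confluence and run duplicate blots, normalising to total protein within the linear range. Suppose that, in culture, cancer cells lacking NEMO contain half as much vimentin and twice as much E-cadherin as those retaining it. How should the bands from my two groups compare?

Let's start with what goes into the lane. With matched confluence, total-protein normalisation and a linear signal, each band reports the average abundance of that protein across the cells in the dish. So we need to ask whether those cells are the cancer cells we mean to compare.

Our main concern is fibroblasts, which are plentiful in pancreatic tumours, rich in vimentin and untouched by an epithelial Cre. As a rough illustration, suppose they supply 5% of the protein in both groups and carry five times as much vimentin as control cancer cells. Our vimentin ratio would move from 0.5 to about 0.6, while the E-cadherin ratio would stay at two because both groups are diluted equally. To push vimentin to 0.8, we would need nearly a quarter of the protein to be stromal. Here, three days in serum-free suspension disfavour fibroblasts, six days of FibrOut suppress the survivors, and the cancer cells then expand to passage three. Contamination on that scale is unlikely, and we would usually see it down the microscope.

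We might also wonder about cancer cells that escaped NEMO deletion. If they made up a tenth of a knockout culture, our ratios would be roughly 0.55 and 1.9. They would have to be a large share to obscure the result, and we have no particular reason to expect that. Probing the same lysates for NEMO would reveal substantial carryover of either cell type.

So we should expect the NEMO-deleted group to show vimentin bands, near 55 kDa, at about half the control intensity, and E-cadherin bands, near 120 kDa, at about twice the control intensity. Individual mice will scatter around those values, but the preparation should let the difference you supposed come through.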